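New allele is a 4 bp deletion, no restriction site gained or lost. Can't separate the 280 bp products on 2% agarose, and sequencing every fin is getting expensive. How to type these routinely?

I'd run your existing PCR products on native polyacrylamide and score heteroduplexes. In a het, mutant and wild-type strands pair to leave a four-base bulge, which slows them far more than the size difference alone would. Heat the products to 95 °C for five minutes, cool slowly to room temperature, run on an 8 to 10% TBE gel at about 120 to 150 V for 60 to 90 minutes, and post-stain. Hets show extra bands above the main one.

Both kinds of homozygote give a single band, so for incrosses, mix each single-band sample with an equal amount of known wild-type product, reanneal and run again. Mutants now give heteroduplexes, while wild types don't. For outcrosses, the first gel is all you need.

If you'll mostly be typing incrosses, order primers for a 70 to 100 bp product instead. At that size, 4 bp resolves on 12 to 15% polyacrylamide, giving all three genotypes in one run. A 4% high-resolution agarose gel can also work, but it is marginal.

For hundreds of fish, high-resolution melting is quickest if you have a suitable qPCR machine. Use a similarly short product and a saturating dye such as EvaGreen. Hets are obvious, though homozygotes may need the same wild-type spike. KASP is another good choice for a line you'll keep for years, since it calls all three genotypes cheaply after the initial assay purchase.

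To stay on ordinary agarose, use allele-specific PCR, with two reactions per fish sharing a common primer. One specific primer ends within the deleted bases and the other spans the new junction. Optimize annealing on a gradient and include a control amplicon so that a failed reaction isn't scored as a missing allele.

Whichever you choose, validate it on fish you've already sequenced and run known genotypes every time. Check those traces for nearby polymorphisms first, because they can disrupt primer binding or make a wild type look like a het.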